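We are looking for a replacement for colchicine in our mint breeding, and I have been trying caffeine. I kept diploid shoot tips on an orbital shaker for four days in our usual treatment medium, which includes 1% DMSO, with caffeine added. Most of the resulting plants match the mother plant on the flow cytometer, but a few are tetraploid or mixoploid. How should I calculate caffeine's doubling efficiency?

Dividing tetraploids by treated tips would award caffeine every doubling, including any caused by the handling. Explants agitated in medium with solvent can produce polyploid shoots with no antimitotic present, so an inactive compound could look a few percent effective. Your mother plant never went through that handling. Whether mint responds this way is uncertain, because the evidence is sparse and comes from other plants.

Set up several caffeine concentrations and a caffeine-free arm on the same day. Give all of them the same clone, DMSO, four days of agitation and later transfers. Start enough tips to leave at least 60 survivors per arm, since even 60 clean controls only exclude a background above roughly 5%. Check some stock shoots for existing mixoploidy too.

Measure one shoot from every survivor in every arm, keeping mixoploids and octoploids out of the tetraploid count. Caffeine's efficiency is its tetraploid fraction minus the caffeine-free fraction. Report this per starting tip and per survivor, with confidence intervals and Fisher's exact test. An excess that grows with concentration supports activity. Your present plants show neither success nor failure.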